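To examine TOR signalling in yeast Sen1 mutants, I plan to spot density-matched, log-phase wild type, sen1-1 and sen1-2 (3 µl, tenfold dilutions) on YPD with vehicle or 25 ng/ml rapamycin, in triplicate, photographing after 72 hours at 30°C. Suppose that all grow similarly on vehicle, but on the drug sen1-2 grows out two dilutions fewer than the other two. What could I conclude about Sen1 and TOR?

Two tenfold dilutions represent roughly a hundredfold difference in the inoculum needed for visible growth, though not necessarily in survival. The comparison assumes that drug-independent growth differences cancel against vehicle. They may not cancel fully, because vehicle spots can saturate by 72 hours and conceal a slower strain. However, matched densities and similar growth at the highest dilutions make a defect large enough to explain this result unlikely. An earlier photograph would check it.

The strains must also share a background, since auxotrophies and other variants can alter rapamycin sensitivity while remaining invisible on YPD. This is a small concern for isogenic strains, and rescue with wild-type SEN1 would confirm the attribution.

Poor tolerance of reduced translation is another possibility. Rapamycin, however, lowers translation by inhibiting TORC1, so this would be one explanation of the sensitivity and would not make it an artefact. Cycloheximide at a dose that slows wild type equally would show how specific it is.

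The supported conclusion is that sen1-2 is hypersensitive to rapamycin, whereas sen1-1 is not detectably so at this dose and 30°C. This suggests that a function lost in the N-terminally truncated sen1-2 protein, or its altered abundance, matters for growth when TORC1 is inhibited. It does not place Sen1 within the TOR pathway or exclude a role for its helicase activity, since sen1-1 retains partial function. Sch9 or Rps6 phosphorylation would test whether signalling itself changes.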